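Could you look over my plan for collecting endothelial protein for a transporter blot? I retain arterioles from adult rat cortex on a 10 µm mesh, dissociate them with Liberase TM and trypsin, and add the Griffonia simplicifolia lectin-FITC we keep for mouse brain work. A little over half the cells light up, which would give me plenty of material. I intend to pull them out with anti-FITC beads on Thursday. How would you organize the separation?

Select your endothelium with CD31, because the lectin beads will probably give you vascular smooth muscle. Although this lectin marks endothelium in mouse brain, in rat arterioles digested your way it can bind smooth muscle and leave CD31-positive cells unstained. A bright population of just over half fits that pattern.

The evidence is limited and labs report mixed results, so test an aliquot before Thursday.

1. Stain with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in another color.
2. Look for separate lectin-positive and CD31-positive populations. Substantial overlap means the lectin alone cannot assign identity in your preparation.
3. Sort live, single, CD31-positive, CD11b-negative cells for the blot. Budget for half as many cells as you expected, or fewer.
4. Keep the lectin-positive, CD31-negative, CD11b-negative cells too. Compare them with whole cortex and your CD31 fraction by quantitative RT-PCR. Enriched Acta2 and Myh11, with depleted endothelial, myeloid, glial and neuronal markers, would confirm smooth muscle.

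Until then, label that second tube "presumptive vascular smooth muscle."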